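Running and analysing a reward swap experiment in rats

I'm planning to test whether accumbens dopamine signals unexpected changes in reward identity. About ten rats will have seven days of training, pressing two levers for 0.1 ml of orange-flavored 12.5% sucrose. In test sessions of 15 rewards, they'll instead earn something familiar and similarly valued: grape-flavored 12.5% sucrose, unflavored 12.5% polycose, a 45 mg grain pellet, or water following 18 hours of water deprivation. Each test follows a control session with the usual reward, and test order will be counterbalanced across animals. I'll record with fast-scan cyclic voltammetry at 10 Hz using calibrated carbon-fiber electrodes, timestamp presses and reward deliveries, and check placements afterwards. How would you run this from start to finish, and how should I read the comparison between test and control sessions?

The obvious reading is that extra dopamine after a swapped reward, relative to the preceding control session, signals an unexpected change in identity.

To run it, implant electrodes, allow recovery, familiarise rats with every reward and confirm similar preferences. Train for seven days, then record your counterbalanced control and test pairs. Add lick or port-entry timestamps, since rats discover a liquid's identity on sampling it. Extract dopamine by principal component regression, subtract a pre-trial baseline and measure a fixed window after reward contact. Verify placements, then analyse test-minus-control differences with the rat as the unit, separating early from late trials. Surprise should be strongest in the first few rewards and fade.

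What could undo the reading is a swap that changes more than identity. A pellet sounds different and is handled differently, while water deprivation changes motivation throughout the session. An effect confined to those tests would be ambiguous. Neither applies to grape sucrose or polycose, which share the usual delivery, concentration and deprivation state. Familiarity and matched value also make novelty or a better reward unlikely explanations.

The identity reading therefore holds if an early, fading increase appears across swaps, including grape and polycose, while responses before the first swapped reward resemble control. If those two produce no increase despite clear dopamine signals elsewhere in the task, you have no evidence that identity alone drives the response.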